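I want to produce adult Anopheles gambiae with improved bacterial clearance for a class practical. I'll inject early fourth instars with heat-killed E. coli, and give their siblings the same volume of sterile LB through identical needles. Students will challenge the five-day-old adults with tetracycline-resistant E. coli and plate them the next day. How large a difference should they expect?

Many would worry that wounding alone could create a difference, but your controls receive the same wound.

The harder issue is that you need a lasting state from a disposable stimulus. An induced defence may wind down after the host removes whatever induced it. Your larvae probably eliminate the dead cells before becoming adults, so expect almost no difference, and a class that wrongly decides larval experience doesn't matter.

Although the evidence is limited, heat-killed E. coli gives essentially no adult protection. Live E. coli lowers loads by about 60% in females and 80% in males, and undegradable beads by about 60%, which suggests that the stimulus must endure through pupation.

Use live, tetracycline-sensitive E. coli, around 34,000 colony-forming units in 69 nL, and have students plate on tetracycline, recording each adult's sex. Give other benches untreated, LB, heat-killed and 1 µm microsphere groups so that the class can examine persistence itself.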